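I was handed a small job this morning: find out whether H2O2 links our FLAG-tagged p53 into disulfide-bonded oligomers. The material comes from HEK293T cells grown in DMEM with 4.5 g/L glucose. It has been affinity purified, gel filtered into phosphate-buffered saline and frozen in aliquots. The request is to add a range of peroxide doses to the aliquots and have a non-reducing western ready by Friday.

The standard plan is to add peroxide once and blot, and its weakness is that living cells raised in high glucose can give a false negative. The likely, though unproven, reason is that glucose supplies NADPH, allowing thioredoxin and glutathione to undo the disulfides. If I were dosing cells, I would grow and treat them at 1 g/L.

But I am dosing purified protein. These tubes have no glucose metabolism and no working system for regenerating reductants. The medium that fed the cells cannot drive disulfide removal now, so there is no reason to grow a new batch.

I will go ahead as requested. I will set up the peroxide series with an untreated aliquot, which will reveal any oxidation from purification or storage, and a diamide control. I will block the remaining thiols with N-ethylmaleimide at a fixed time, then run each sample with and without reductant. Upper bands that increase with peroxide and return to monomer on reduction will count as disulfide-linked oligomers. I will report this as the behavior of the isolated protein.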